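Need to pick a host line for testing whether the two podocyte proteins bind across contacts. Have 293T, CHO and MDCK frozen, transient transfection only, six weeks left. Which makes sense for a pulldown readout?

Use 293T. They transfect efficiently and express strongly, which matters doubly here because binding across a contact requires two neighbouring cells each to have taken up a construct. CHO usually give less protein, and MDCK transfect too poorly for a transient pulldown.

Put different tags, such as FLAG and HA, on the cytoplasmic ends. If either protein ends in a PDZ-binding motif, place the tag just upstream of it. Transfect separate 10 cm dishes at about 70% confluence, with around 8 µg DNA and 24 µg PEI each. The next day, wash well, lift with EDTA, mix 1:1 and replate at confluence. Poly-lysine helps keep the sheet attached.

Since podocytes express both proteins, include a second mix from the start: cells carrying FLAG bait plus Myc-tagged partner, with HA-partner cells as neighbours. A bait may need the partner in its own membrane to capture a neighbour's copy, so one protein per population could give a false negative. How often this happens is unknown. Only HA reports association across contacts, so keep that construct out of the bait cells.

After another 24 hours, lyse on the dish in 1% Triton X-100 with 150 mM NaCl and protease inhibitors, omitting EDTA if binding might need calcium. Capture on anti-FLAG beads for two hours, wash three or four times briefly, and blot for HA. Start with two dishes per condition, as only a small fraction of each protein will be at mixed contacts.

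The essential control for each mix is the two populations grown separately and combined at lysis, which reveals binding in the tube. Also include an unrelated FLAG-tagged membrane protein as bait. Cotransfected cells alone are a useful check on the pulldown, but cannot demonstrate binding across contacts.

Confirm surface expression in the first week, and keep the insoluble pellet, because slit diaphragm proteins such as nephrin can partly resist Triton. If yours are there, try octyl glucoside. If they are soluble but the band is weak, crosslink intact cells with 1 mM DTSSP in PBS for 30 minutes and quench with Tris before lysis.

Aim for a pilot by week two, leaving time for three repeats and the reciprocal pulldown. If nothing appears by week three, image mixed cells for enrichment at contacts, or use the CHO for an aggregation assay, where their low background adhesion is an advantage.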